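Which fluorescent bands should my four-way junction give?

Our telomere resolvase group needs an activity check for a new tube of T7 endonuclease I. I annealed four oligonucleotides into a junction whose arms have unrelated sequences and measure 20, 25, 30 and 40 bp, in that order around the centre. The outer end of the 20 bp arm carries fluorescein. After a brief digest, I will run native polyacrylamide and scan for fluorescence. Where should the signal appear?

Expect labelled duplexes of about 45 and 60 bp.

Your group may meet a different pattern with junctions that hyperactive TelA mutants form at perfect inverted repeats. Those can break down mainly into individual arms even under mild digestion, and an asymmetric centre is no dependable remedy. Your oligonucleotides form four unrelated arms, though, so the standard model of two opposing cuts applies.

Under that model, the labelled arm stays attached to one of its two neighbours. One cleavage direction gives a fluorescent product of 20 + 25 = 45 bp and an unlabelled partner of 70 bp. The other gives a fluorescent product of 20 + 40 = 60 bp and an unlabelled partner of 55 bp.

Load untreated junction, the digest and a duplex ladder. Scan for fluorescein first, then stain to reveal the ladder and the partners. Allow for small mobility shifts from the dye and nicks, and for unequal use of the two directions. If signal moves from the slow junction band into those products, your enzyme is active.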